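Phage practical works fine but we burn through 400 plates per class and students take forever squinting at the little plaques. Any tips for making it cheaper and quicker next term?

Switch most of the titration to spot assays. Students pour one lawn, let it set and spot 5 to 10 µL of each tenfold dilution onto a marked grid, so one plate replaces six to eight. If full plate counts are a learning objective, have each pair plate only the best dilution and one neighbor, then pool the class data. Depending on your current design, that could bring you down to 100 to 150 plates. With only one session, titer the stock beforehand and tell them which dilutions to use.

For bigger plaques, drop the top agar to 0.3% so the phage diffuses more easily. Stick with ordinary agar, as agarose costs more and can give smaller plaques. Allow 30 minutes to set, and incubate lid-up if it could slip. Use fresh log-phase cells, slightly fewer than usual, so the phage has longer to spread. If you can change phage, T7 on a suitable E. coli host gives large plaques in three to four hours at 37 °C, though they can merge overnight.

Have students photograph plates over a dark background with side lighting and count on the enlarged image. Ask them to count only spots with about 3 to 30 plaques, or plates with 30 to 300.

Pouring your own bases at about 20 mL saves more money. Dry them well and let spots soak in before moving the plates, since running drops cause most repeats. Try the whole thing once before term, checking that plaques stay separate within spots and retitering the stock, since counts may rise in softer agar.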